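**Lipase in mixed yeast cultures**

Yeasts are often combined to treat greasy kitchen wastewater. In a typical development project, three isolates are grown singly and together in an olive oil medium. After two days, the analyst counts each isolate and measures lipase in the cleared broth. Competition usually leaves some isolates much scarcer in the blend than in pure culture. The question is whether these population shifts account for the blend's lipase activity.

Fewer cells need not mean less enzyme, because accumulated activity can plateau with density. A yeast that declines fivefold may supply nearly as much lipase as before. Scaling its pure-culture output by cell number would make that lipase look induced.

First confirm that rates add in pooled supernatants, allowing for dilution; otherwise, this analysis does not apply. Then grow every isolate alone to densities spanning its pure and mixed counts, holding starting oil and harvest time constant. Fit V(n) = un/(K + n), with final density n, plateau u and half-saturation density K. Try a proportional fit too, since the evidence for saturation comes from a narrow group of soil bacteria.

Add the fitted activities at the blend's densities to obtain P, and at pure-culture densities to obtain S. Check S against the summed pure-culture measurements. That plain sum remains the benchmark, and it suffices if all isolates stay on their plateaus.

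Report P − S as the population effect and observed activity minus P as the apparent secretion change, carrying counting and fitting errors into both.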